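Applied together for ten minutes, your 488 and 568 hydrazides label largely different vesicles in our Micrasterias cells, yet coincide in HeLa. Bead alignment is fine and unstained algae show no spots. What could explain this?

The likeliest explanation is that the cell wall and mucilage let the two dyes through at different rates. Both are anionic, but the 568 dye is larger and more hydrophobic, so it may lag behind. During a ten-minute pulse, early vesicles would then take up mainly one dye, while those formed after washing take up whichever lingers in the wall. HeLa cells have no such barrier, so both arrive together.

First, though, check how you acquire the channels. If they are taken frame by frame, cytoplasmic streaming can move a vesicle between exposures, which stationary beads would not reveal. Similar patterns of spots with small offsets are the giveaway. Simultaneous or line-sequential imaging in one plane fixes this.

To test the wall explanation, load on ice, which pauses endocytosis while both dyes diffuse through. Chill for ten minutes, add both at equal molar concentrations for about 45 minutes, wash in ice-cold medium and warm for about 40 minutes. Check that internal spots are absent before warming and that streaming recovers. Compare with your ten-minute pulse after the same chase. If the mismatch largely disappears, it was probably a staining or detection effect. Micrasterias may need longer loading, so extend it until overlap plateaus.

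If the cells tolerate cold poorly, use 60 to 120 minutes in both dyes at room temperature, then rinse briefly and image at once. You can also watch the wall during dye addition and washout to see which lags. Preloading the slower dye in the warm lets it enter vesicles alone, so keep the two together.

If the populations remain separate, some spots may be dye bound in the wall pores or mucilage. These will be stationary and lie at the surface in a z-stack. Spin the stocks to remove aggregates, and wash the cells in fresh medium before staining. Less likely, one dye may be reaching the cytosol and being pumped into other compartments. Diffuse cytoplasmic fluorescence would suggest this, and calls for gentler handling and less dye.

As a fallback, test each hydrazide separately against a membrane marker at 2 to 5 µM, pairing 488 with FM4-64 and 568 with FM1-43, with the same joint loading and single-dye controls for bleed-through. Use whichever hydrazide consistently travels with FM-labelled puncta as your fluid-phase marker.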